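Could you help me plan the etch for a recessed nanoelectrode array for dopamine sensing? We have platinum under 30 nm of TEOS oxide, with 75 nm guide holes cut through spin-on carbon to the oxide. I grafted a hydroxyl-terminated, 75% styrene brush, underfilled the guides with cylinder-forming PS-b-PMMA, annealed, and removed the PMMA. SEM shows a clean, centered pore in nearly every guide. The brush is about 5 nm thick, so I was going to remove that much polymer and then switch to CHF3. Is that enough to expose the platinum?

Your guides have carbon walls but an oxide floor, and one brush need not give them the same preference. The carbon can become PS-wetting while the oxide stays PMMA-wetting, possibly through sparser grafting, though that explanation is unconfirmed.

You might expect such a floor to anchor the PMMA cylinder. With PS-wetting walls, it instead takes its own PMMA coating, and the attached PS blocks pile up between that coating and the cylinder. Acetic acid cannot remove this plug. You could have tens of nanometers to clear, so a 5 nm allowance could leave your electrodes insulated. I would proceed as follows.

1. Make blanket coupons of your carbon and your oxide, each with and without the brush, using your actual grafting bake.
2. Apply lamellar PS-b-PMMA at 1.25 times its period, anneal, and examine it under an optical microscope. With PS at the free surface, islands mean PS wetting and holes mean PMMA wetting. Hot anneals weaken the free surface's preference, so compare against bare oxide, which is PMMA-wetting.
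3. If brushed carbon gives islands and brushed oxide gives holes, plan for a thick plug. If the carbon prefers PMMA, this prediction does not cover your case.
4. Get a TEM cross section after PMMA removal and measure from the pore bottom to the oxide. This is the number that matters most, and it must come from your own geometry, fill and grafting conditions.
5. Divide that thickness by the in-hole rate of a directional oxygen plasma and add overetch. Confirm that enough mask will remain, then run this step before CHF3.
6. Strip the mask and inspect the oxide for complete openings and correct diameter.

A properly cleared plug need not spoil the diameter. If your mask budget is too tight, try making the floor neutral or PS-wetting. Only simulations support that remedy, so check it with another cross section.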